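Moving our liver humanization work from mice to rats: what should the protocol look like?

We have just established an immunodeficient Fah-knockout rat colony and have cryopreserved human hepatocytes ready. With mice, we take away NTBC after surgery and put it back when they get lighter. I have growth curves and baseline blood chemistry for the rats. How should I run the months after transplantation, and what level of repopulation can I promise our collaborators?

Best answer: The biggest change is that NTBC goes back on a set date. Rats last only about ten days without it, compared with a month or two for mice, and their weight does not reliably reflect liver damage. Your mouse rule would often rescue them too late. A continuous low dose won't solve this, because 0.2 mg/L is typically fatal in about three weeks.

Since your colony is new, calibrate in small untransplanted groups. First find a concentration that causes substantial injury while prolonging survival. Start around 0.2 mg/L, expecting 0.05 to behave like withdrawal and 0.5 to be too mild. Then pick the longest injury phase tolerated over repeated cycles, using survival, ALT, AST and fibrosis. Seven days is the working value, and at nine you should expect to lose about half. Check by Ki67 staining that cycling makes about 3% of host hepatocytes proliferate and that retrorsine suppresses this.

Unless calibration says otherwise, proceed as follows.

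1. Keep the rats on 5 mg/L NTBC in drinking water.
2. On day −14, give retrorsine at 30 mg/kg intraperitoneally to block host hepatocyte division.
3. On day −7, begin **7 days at 0.2 mg/L followed by 4 days at 5 mg/L**.
4. On day 0, infuse 2.5 million hepatocytes through the portal vein.
5. Repeat the 11-day cycle to the end, giving staff a dated list of bottle changes.
6. Use weight and clinical signs for early rescue or humane endpoints. Never add injury days for a healthy-looking rat.
7. Track serum human albumin, then measure the human-marker-positive fraction of whole sections from three lobes.

Tell collaborators that good grafts may reach roughly a third of the liver in seven months, and some will stall. The evidence is slim and doesn't isolate scheduling from dose or retrorsine, so take your own calibration seriously.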